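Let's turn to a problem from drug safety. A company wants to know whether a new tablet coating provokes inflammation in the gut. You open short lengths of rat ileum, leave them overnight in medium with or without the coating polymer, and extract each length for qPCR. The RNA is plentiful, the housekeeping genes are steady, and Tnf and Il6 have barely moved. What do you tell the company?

Tell them you have measured only what your forceps picked up. During overnight culture, villi break away, taking epithelium and immune cells with them. The entire detectable response may have gone into the waste flask, while the wall supplied those reassuring housekeeping values.

So repeat the experiment and take two samples from every well. Working on ice, rinse the tissue and homogenize it alone. Gather the medium through a wide-bore tip, together with the tissue and well rinses. Try five minutes at 500 × g and 4 °C, then lyse that pellet straight away. Why two tubes? Because unresponsive wall RNA can swamp a real increase.

Also compare like with like within each rat. Villi from lengths bearing a Peyer's patch can react more strongly, so those lengths need patch-bearing controls. Calculate 2^−ΔΔCq for each fraction and segment type, counting rats as your replicates.

We are extrapolating from sparse mouse evidence here. Put some pellet under the microscope to see that it contains villi, and check whether the polymer changes its RNA yield or quality.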